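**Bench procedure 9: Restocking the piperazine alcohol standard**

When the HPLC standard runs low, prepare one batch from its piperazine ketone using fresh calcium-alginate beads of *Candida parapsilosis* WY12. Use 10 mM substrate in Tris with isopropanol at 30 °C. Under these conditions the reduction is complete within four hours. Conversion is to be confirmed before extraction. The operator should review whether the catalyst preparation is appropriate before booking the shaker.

1. **Note the reaction time.** Fresh zinc-gelled beads earn their extra 10–30 or so percentage points when WY12 faces a piperazine ketone that is still unfinished after a day. This one is done in four hours, leaving nothing to gain.
2. **Set the beads in calcium chloride as normal.** They already finish the job, and they produce no zinc-bearing bath or rinses.
3. **Sample at four hours.** This confirms that the batch has run properly. Then strain out the beads and extract the standard.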